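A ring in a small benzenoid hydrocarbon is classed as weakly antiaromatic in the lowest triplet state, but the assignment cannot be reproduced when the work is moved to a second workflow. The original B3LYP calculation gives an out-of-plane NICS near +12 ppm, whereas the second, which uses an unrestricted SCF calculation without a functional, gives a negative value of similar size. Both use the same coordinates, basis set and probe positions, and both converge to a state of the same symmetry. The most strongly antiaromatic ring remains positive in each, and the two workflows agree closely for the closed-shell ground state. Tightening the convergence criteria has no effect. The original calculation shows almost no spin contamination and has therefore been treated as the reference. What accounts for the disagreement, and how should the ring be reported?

The likeliest cause is that the two methods err in opposite directions, and the ring should be reported as probably nonaromatic, with both values given.

An unrestricted SCF without a functional is UHF. Its larger orbital gaps and excessive spin polarization tend to weaken the paratropic response, whereas B3LYP tends to exaggerate it in these triplets. A nonaromatic ring can therefore come out with either sign, while a strongly antiaromatic one stays positive. Low spin contamination does not validate B3LYP's magnetic response, and neither does ground-state agreement.

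Four checks are worthwhile:

- Compare S squared, stability and natural orbital occupations, since matching symmetry does not guarantee the same configuration. A UHF value well above 2 counts against UHF without proving B3LYP right.
- Run UHF in the original program, then BHandHLYP and CAM-B3LYP. Reproducing the negative value clears the workflow, and a steady drift with exact exchange supports the explanation.
- Look at isotropic NICS(0) and NICS(1), which should be near zero for a nonaromatic ring. Avoid relying on NICS(0)zz, which can stay strongly positive.
- If the label matters, calculate CASSCF shieldings with the full π space, where affordable, since the two values are not strict bounds. A current density map will also show whether neighboring rings dominate the probe.

Meanwhile, give both values and both S squared results, and write: "The triplet NICS of this ring is modest and changes sign between UB3LYP and UHF, so the ring is probably nonaromatic." The strongly antiaromatic ring can keep its assignment.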